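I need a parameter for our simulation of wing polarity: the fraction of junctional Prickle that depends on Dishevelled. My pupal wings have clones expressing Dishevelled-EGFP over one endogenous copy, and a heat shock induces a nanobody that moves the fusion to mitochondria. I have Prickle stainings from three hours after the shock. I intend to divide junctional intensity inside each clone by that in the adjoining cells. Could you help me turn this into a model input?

That ratio could tell your model that Prickle barely needs Dishevelled. Released Prickle can return to membranes within an hour, and the cells in your denominator may have lost Prickle too. The endogenous copy guarantees no protection, because pulling away tagged molecules can disrupt shared complexes.

Collect new wings before fitting. Shock at 38°C for 90 to 120 minutes, never longer, and fix immediately, then hourly at 18°C. The first sample matters most. Include heat-only, nanobody-only and uninduced controls.

Measure cytoplasmic Prickle in a fixed-size circle that avoids membranes, stepping outward cell by cell. Keep proximal and distal profiles separate, since release can travel distally. Take your denominator from junctions where the profile reaches baseline, and average per wing. Score asymmetry separately, because returning Prickle may be unpolarized.

Finally, repeat in a null background and with two endogenous copies, whose buffering capacity is uncertain, and confirm by protease cleavage. Fit the model to release over time and distance, since a single fraction would mix anchoring with recovery.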